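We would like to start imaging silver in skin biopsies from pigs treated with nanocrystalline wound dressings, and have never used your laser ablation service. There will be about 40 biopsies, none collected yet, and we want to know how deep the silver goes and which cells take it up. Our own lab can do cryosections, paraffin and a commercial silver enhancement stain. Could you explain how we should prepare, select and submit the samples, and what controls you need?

I would use unfixed cryosections for the silver maps, with adjacent sections for enhancement and cell identification. Freezing best preserves soluble silver, while ablation gives depth and microscopy identifies the cells. Send a pilot of three or four biopsies, including an untreated one, before committing all 40.

Take 6 to 8 mm punches down to the subcutis, including the wound edge, at consistent sites and times. Remove the dressing, rinse the surface in a standard way, and use a new punch each time, because dragged surface silver can mimic penetration. Bisect from the deep side upwards. Freeze one half in chilled isopentane with minimal OCT and store it at -80 °C. Fix the other in neutral buffered formalin for about 24 hours for paraffin, which gives better morphology and is your fallback if the wound tissue cryosections badly, although it may lose some silver.

Cut sections perpendicular to the surface at 10 µm, oriented so that the blade never travels from the treated surface into the dermis. Cut controls first and change blades between biopsies. Air-dry three sections per biopsy on standard glass slides, without stain or coverslip. Never send enhanced sections for ablation, because the stain adds silver. Use neighbouring sections for H&E, enhancement and markers such as Iba1 for macrophages and cytokeratin for keratinocytes.

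For controls, include skin from an untreated pig, wounds given a silver-free dressing, blank embedding medium cut alongside, and a separately bagged piece of dressing. A biopsy taken immediately after briefly applying the dressing is especially useful, as it shows how much apparent penetration comes from handling.

Select by animal and time point, including stain-negative samples, since enhancement misses some silver. Strips mapped at 20 to 50 µm usually suffice for depth, with selected areas at about 5 µm for cells. Send the slides in closed mailers with a sample list and marked H&E images, and tell us whether you need concentrations so that we can prepare standards.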